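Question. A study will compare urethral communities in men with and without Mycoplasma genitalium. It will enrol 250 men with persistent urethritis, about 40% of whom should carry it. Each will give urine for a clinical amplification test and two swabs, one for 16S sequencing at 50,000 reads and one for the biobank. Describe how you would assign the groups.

Model answer. Two methods will examine different specimens from people who are quite likely to be infected. It is tempting to let the more sensitive method decide, but no assay can detect material that its specimen failed to capture. The commoner the infection, the more of the negative group such misses make up.

Here, assuming 90% clinical sensitivity and near-perfect specificity, about 6% of urine-negative men would be infected. Grouping on urine alone would tend to blur any community difference.

Where chlamydia is very common, chlamydial reads in test-negative women can mostly represent real infections, despite the diagnostic's better detection limit. Sampling is probably responsible. The evidence is slight and may not carry over to M. genitalium, so it calls for a check.

Before fixing the groups, search every library for the organism. For urine-negative men with reads, extract the banked swab and run species-specific qPCR in replicate. Include blanks and men negative by both methods, which should rarely or never amplify. Classify confirmed men as infected, and repeat the analysis with the original labels. Keep all urine-positive men in the infected group, since sequencing can miss most M. genitalium infections.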